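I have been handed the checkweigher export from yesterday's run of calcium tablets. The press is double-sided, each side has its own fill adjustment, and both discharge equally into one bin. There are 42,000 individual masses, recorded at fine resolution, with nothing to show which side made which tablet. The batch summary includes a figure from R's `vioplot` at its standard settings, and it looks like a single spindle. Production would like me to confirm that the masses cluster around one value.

Run `diptest::dip.test(mass)` and redraw with `DataVisualizations::MDplot` before confirming anything. That is my plan, because two sides filling differently would give two equal groups, and the default violin can smooth those into one spindle at a gap of roughly two and a half within-side standard deviations. Having 42,000 tablets does not undo the smoothing.

For equal Gaussian groups of spread σ, drawn with Gaussian bandwidth h, two peaks survive only beyond a gap of 2√(σ² + h²). I cannot simply insert a textbook h, since packages implement smoothing differently.

A small dip p-value would count against a single cluster whatever the spindle suggests. I will make sure the export has not been heavily rounded, which distorts the test, and look for the same valley in a narrow-binned histogram.

If nothing appears, I will simulate batches of this size with no gap and with gaps of 2 to 3 standard deviations, about 100 each, and test them. Production will get "no evidence of multimodality", the functions used and the detectable gap. Sides less than 2 standard deviations apart would give one peak anyway.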